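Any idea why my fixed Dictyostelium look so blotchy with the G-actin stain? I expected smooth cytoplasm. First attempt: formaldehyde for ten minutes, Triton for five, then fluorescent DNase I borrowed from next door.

My best guess is that you're seeing normal Dictyostelium anatomy, perhaps exaggerated by extraction. Axenically grown cells are packed with macropinosomes and contractile vacuoles, which leave dark holes in any cytosolic stain. Compare the fluorescence with phase contrast or DIC. If the gaps are round and match vacuoles, nothing is wrong.

Ragged patches suggest that Triton washed out incompletely fixed monomer. Try fresh 4% formaldehyde for 15 to 20 minutes in a low-salt phosphate or PIPES buffer near pH 6.5, then 0.1% Triton for two to three minutes. If preservation stays poor, picric acid with formaldehyde is a well-established Dictyostelium fixative. Avoid methanol, since DNase I needs natively folded actin.

Bright specks that also appear on bare glass point to aggregates in the borrowed probe. Spin it at top speed in a cold microfuge for ten minutes, block with 1% BSA, and stain at about 9 µg/mL for 20 minutes. Use a fresh vial if they persist.

Bright vesicles in an unstained sample are probably ingested HL5 medium, which is autofluorescent. An hour in phosphate buffer or low-fluorescence medium before fixation helps, with the latter better if you need to avoid starvation.

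Add DAPI next time, too. DNase I also binds DNA, so one large bright patch per cell may simply be the nucleus.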